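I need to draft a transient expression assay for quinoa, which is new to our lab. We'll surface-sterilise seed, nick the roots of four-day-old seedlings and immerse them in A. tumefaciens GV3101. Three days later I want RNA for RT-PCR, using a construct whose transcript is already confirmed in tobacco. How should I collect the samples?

A defective construct is the natural fear, but this one is known to be transcribed. My weaker point is that I know where I'll make the wound and have no idea where expression will follow. Damage in one place can assist delivery while more responsive tissue elsewhere does the expressing.

Young ice plant seedlings are a warning. Removing their root tips improves transformation by strain EHA105, yet GUS staining appears mainly in cotyledons and is undetectable in roots, for reasons still unproven. If quinoa behaves similarly, collecting nicked roots could make me abandon a usable method. With a different plant and strain, that is only a suspicion.

I'll let a stain choose the tissue. First I'll put about thirty seedlings through the exact procedure with intron-containing GUS under our promoter, so that bacteria can't supply the colour. On the intended harvest day I'll stain them whole and score each organ. Cotyledons are my first candidate, but I'll dissect whichever organ stains reliably, blot it and freeze it at once.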